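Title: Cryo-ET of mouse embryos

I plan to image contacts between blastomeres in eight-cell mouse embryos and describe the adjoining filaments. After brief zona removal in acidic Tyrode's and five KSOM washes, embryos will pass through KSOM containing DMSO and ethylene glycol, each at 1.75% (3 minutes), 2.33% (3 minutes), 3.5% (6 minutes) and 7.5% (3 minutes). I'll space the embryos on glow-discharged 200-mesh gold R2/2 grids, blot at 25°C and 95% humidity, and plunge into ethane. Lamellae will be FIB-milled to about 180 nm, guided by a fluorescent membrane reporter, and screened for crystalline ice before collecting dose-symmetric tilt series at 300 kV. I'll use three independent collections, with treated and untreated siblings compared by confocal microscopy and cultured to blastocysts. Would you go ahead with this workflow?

Specimen thickness is the first thing to weigh. Ordinary plunge freezing relies on heat escaping from a sample only a few micrometres thick, whereas an eight-cell embryo is roughly 70 to 80 micrometres across. In plain medium, its interior would almost certainly crystallise.

Your embryos, however, spend fifteen minutes stepping up to 15% total permeating cryoprotectant. Together with cytoplasmic solutes, that substantially lowers the cooling rate required, while zona removal and blotting reduce the surrounding material. The concentration is below that used for embryo storage, but ethane cools a blotted grid much faster than liquid nitrogen cools a droplet. Some deep regions or intercellular spaces may still form ice. Because you screen the lamellae, that should mainly cost yield rather than produce misleading structures.

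The treatment itself could alter what you want to describe. Osmotic shrinkage can pull on contacts, DMSO can affect the cytoskeleton, and acidic Tyrode's can damage surfaces. Gradual loading, brief acid exposure and thorough washing limit these effects, and KSOM supplies the calcium that cadherins need. Blastocyst formation alone could conceal a reversible disturbance, but your confocal comparison provides a more direct check on the contacts. Subtle filament changes remain possible, although that is an acceptable limitation for a descriptive study of cryoprotected embryos.

Reaching the contacts will take patience, since there is considerable material to mill and fluorescence localisation is least precise in depth. However, blastomere interfaces extend over many micrometres, the reporter marks them, and paired membranes in the tomograms will confirm the target. The openings of a 200-mesh grid, roughly 90 to 100 micrometres wide, can accommodate an embryo, and spacing the embryos helps preserve beam access. A 180 nm lamella is suitable for resolving filaments at 300 kV.

I would go ahead as planned. The main remaining risk is a modest yield of vitreous, well-placed lamellae. I am only moderately sure about throughput, but fairly confident that those passing your screen will support the description you want.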